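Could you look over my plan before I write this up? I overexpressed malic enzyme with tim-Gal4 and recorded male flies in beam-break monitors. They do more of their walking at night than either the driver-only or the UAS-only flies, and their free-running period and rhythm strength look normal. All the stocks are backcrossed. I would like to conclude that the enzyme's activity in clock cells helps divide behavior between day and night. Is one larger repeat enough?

Spend that run on additional genotypes. Even unrelated proteins driven by tim-Gal4 can shift day/night activity while sparing period and rhythm strength. Neither of your controls makes a Gal4-driven protein, so your whole effect could be nonspecific, however well it repeats.

Cross the driver to your line, UAS-lacZ, UAS-luciferase and a catalytic mutant, matching background, copy number and, where possible, vector and insertion site. Add the outcrossed driver and all four outcrossed UAS lines. Record these nine genotypes together, about 32 flies each, for five days in light-dark and at least four in darkness.

For each fly and lighting condition, calculate (D − N)/(D + N) from mean day and night activity, and inspect D and N too. Compare lacZ and luciferase with their parental controls to gauge the artifact.

The deciding test is whether malic enzyme differs consistently from both unrelated proteins and its parental controls, using ANOVA with Tukey's test. Check that UAS-only differences cannot explain it. Crediting catalysis also requires a difference from the mutant at comparable protein levels. If the unrelated proteins reproduce the shift, report no evidence of a specific effect.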